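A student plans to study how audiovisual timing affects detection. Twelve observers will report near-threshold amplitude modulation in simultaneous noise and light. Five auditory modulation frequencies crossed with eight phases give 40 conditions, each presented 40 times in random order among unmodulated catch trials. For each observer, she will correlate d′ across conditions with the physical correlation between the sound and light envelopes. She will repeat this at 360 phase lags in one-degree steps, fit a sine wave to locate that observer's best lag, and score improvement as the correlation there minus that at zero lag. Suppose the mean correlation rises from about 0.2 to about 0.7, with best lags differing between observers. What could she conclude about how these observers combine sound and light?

Choosing each observer's best lag virtually guarantees some improvement, even from noise, so the size of that bias matters. The 360 lags are far from independent tests. A shifted sinusoid is a weighted sum of a sine and a cosine, making the search roughly a regression on two predictors. With 40 conditions, pure noise would give a best correlation averaging about 0.2 and exceeding 0.4 in roughly one observer in twenty. The chance improvement would also average about 0.2, and less when a real signal is present. A rise of 0.5 to a mean of 0.7 across twelve observers is far beyond this.

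Measurement noise and saturation could instead limit the fit. Forty trials give each d′ a standard error of roughly 0.2 to 0.25, while the shared false-alarm rate shifts all conditions equally and leaves the correlation unchanged. Reaching 0.7 therefore requires a real spread in d′ of at least about 0.2 to 0.25, which is plausible. Near-threshold depths should keep most hit rates off the ceiling, and random ordering spreads fatigue over the 1,600 modulated trials.

The differing lags could also be estimation scatter. However, a correlation of 0.7 over 40 conditions locates the phase to roughly 10 degrees. Falling to 0.2 at zero lag implies typical offsets of around 70 degrees, and differences between observers of several tens of degrees would clearly exceed the error.

She could therefore conclude that detection tracks the correlation between sound and light envelopes after an observer-specific phase offset, with about half the variance across conditions explained. This supports timing-sensitive combination, since independent detection in each sense would not depend on relative phase. Repeating the search on shuffled condition labels would supply the proper baseline for the improvement. The offsets describe each observer's effective alignment, without establishing where in the nervous system it arises.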